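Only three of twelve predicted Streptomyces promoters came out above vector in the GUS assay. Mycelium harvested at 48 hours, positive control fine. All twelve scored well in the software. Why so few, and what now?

Most likely the software overcalled. Streptomyces has GC-rich DNA, dozens of sigma factors and very varied promoters, so a good score is weak evidence, particularly from a tool trained on E. coli. Three of twelve is not surprising, and your positive control suggests the assay itself is sound.

Next most likely is that some are real but off under your conditions. At 48 hours many liquid cultures are in transition or stationary phase, and promoters needing an inducer, a stress or development on solid medium may never fire. The constructs are the third suspect. A short fragment can miss an activator site or the true start, and roughly a fifth of Streptomyces transcripts are leaderless, so the fusion junction can matter. Finally, weak promoters may be hidden by vector background or a short assay. An insert can also lower that background, leaving a weak promoter level with the vector.

Start by comparing the nine with published RNA-seq and transcription start data for your species or a close relative. Then take three independent exconjugants of each and assay at about 18, 24, 48 and 72 hours in one rich and one minimal medium, normalising to protein. Patch them on agar with X-Gluc too, as a cheap check for activity during surface growth. For borderline samples, extend the incubation or use the more sensitive fluorogenic substrate MUG, treating the vector control identically.

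For those still at vector level, the next test is RT-qPCR of the native gene from the same mycelium. If the transcript is present but GUS is absent, the fragment is probably wrong or the gene is transcribed from further upstream in an operon. Reclone 300 to 500 bp upstream of the gene, or of the operon's first gene, fusing gusA at the native start codon. If both are absent, report no activity detected under the conditions tested. Where weak activity matters, look for a reproducible drop when you point mutate that fragment's minus 10 element. Map the start first, since the bases to change depend on the sigma factor.

If you simply need working promoters, keep your three and add characterised ones such as ermEp* or kasOp*, which will be quicker than rescuing the rest.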